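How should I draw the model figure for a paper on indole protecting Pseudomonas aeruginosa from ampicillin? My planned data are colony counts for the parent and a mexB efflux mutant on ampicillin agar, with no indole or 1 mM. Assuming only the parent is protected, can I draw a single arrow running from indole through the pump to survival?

That arrow claims the pump is indispensable, which one concentration cannot show. On ampicillin agar, P. aeruginosa mexB mutants lose protection at one indole dose but keep it at another, responding to less indole than their parent does.

Before drawing, equalise ampicillin inhibition between your strains and test both at 0, 0.25, 1 and 2 mM indole, including antibiotic-free plates throughout. Divide treated by antibiotic-free counts at each dose. If the mutant never beats its zero-indole fraction, add 0.05, 0.1 and 0.5 mM. If any dose reproducibly protects it, draw a route to survival that bypasses MexB.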